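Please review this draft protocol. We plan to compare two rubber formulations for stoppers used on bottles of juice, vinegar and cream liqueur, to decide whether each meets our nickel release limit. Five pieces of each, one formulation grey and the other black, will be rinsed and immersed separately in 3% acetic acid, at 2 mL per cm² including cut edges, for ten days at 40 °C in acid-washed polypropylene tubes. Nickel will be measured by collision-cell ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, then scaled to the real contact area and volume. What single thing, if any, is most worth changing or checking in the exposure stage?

Three per cent acetic acid is normally a severe test for metal release because acid dissolves metals, oxides and salts and keeps their ions in solution. That suits juice and vinegar, and ten days at 40 °C is a conventional exposure for storage at room temperature. Cut edges may exaggerate release, but their area is counted and the likely error is conservative. Contamination is covered by acid washing and procedural blanks, while dissolved nickel is unlikely to be lost to polypropylene at this pH.

The acid is only the worst case, however, if the nickel is in a form that aqueous acid can reach and dissolve. Rubber is a hydrophobic matrix, and besides inorganic impurities in fillers or pigments, it can contain nickel as an organic complex. Nickel dibutyldithiocarbamate, used as an antidegradant in some rubbers, is lipophilic and practically insoluble in water. Such a compound could largely remain in the stopper during an acid soak yet migrate into cream liqueur, where ethanol and fat provide a much more favourable destination.

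Nothing stated shows whether either formulation contains such an additive, and neither grey nor black colouring excludes it. The analytical controls cannot settle the matter, since good spike recovery shows only that nickel already in the liquid is measured properly. Scaling to the real area and volume would carry any underestimate forward. A formulation could therefore pass, or appear the better of the two, because the simulant failed to extract its nickel.

The main risk is a false pass for cream liqueur, conditional on the unknown additive chemistry. The exposure stage should add a parallel set of fresh pieces in 50% ethanol, the usual simulant for such drinks, for the same time and temperature, with calibration matched to that matrix. Each formulation should meet the limit in both liquids.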